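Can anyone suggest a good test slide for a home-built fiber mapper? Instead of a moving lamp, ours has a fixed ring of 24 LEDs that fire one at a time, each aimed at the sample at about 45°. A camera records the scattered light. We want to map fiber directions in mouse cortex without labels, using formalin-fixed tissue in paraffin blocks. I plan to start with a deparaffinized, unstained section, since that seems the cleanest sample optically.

**Accepted answer:** Use a section with its paraffin left in. Your ring relies on the same scattering as a moving lamp, and a nearly transparent sample gives it little to detect. On a dewaxed slide, expect a measurable corpus callosum and a noisy cortex, which could send you hunting for a hardware fault. Wax gives strong signal in gray matter too, probably by increasing refractive index differences. Staining after dewaxing recovers only some cortical orientations.

Cut at about 5 µm, dry the slide below the melting point of the wax, and keep it away from solvents and solvent-based mountants. Clean the exposed glass. Pick one exposure at which no LED saturates the waxed tissue. Record a diffuser image for every LED, blur and normalize it, and divide the corresponding tissue frame by it. In each pixel, pair peaks roughly half a turn apart. Their mean angle, modulo 180°, is the fiber orientation.

The benefit has had little formal testing. To check it on your ring, scan a dewaxed neighboring section at its own best exposure and compare cortical peak pairs and local coherence, since brightness alone does not show accuracy.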